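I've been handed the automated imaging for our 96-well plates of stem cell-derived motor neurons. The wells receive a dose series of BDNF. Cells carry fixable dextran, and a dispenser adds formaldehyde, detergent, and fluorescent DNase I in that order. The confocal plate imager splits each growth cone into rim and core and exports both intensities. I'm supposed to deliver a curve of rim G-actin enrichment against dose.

What will the software count as monomer? It will count anything that binds DNase I, including pointed ends and mitochondria. Averaging thousands of cones won't remove that bias, and neither will dividing by dextran.

So I need to change the plate map. Every dose needs sister wells that receive detergent before fixative, since treatment might move organelles. I'll program 3–5 minutes of 1% Triton X-100 on living cells, in osmotically matched PIPES/EGTA/magnesium/PEG buffer with 10 µM each of phalloidin and taxol. One wash and fixation follow. Staining, exposure, and background subtraction must match throughout.

Those wells will lose their dextran, so I'll need another way to outline cones. For rim and core separately, I'll divide their mean DNase I signal by the mean from normally processed wells, then plot these residual fractions under the dose curve.

I expect the mitochondria-rich core to retain more, which would make my enrichment an underestimate. That pattern is poorly established across cell types, though. If the rim retains more, I can't trust its apparent excess of monomer.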